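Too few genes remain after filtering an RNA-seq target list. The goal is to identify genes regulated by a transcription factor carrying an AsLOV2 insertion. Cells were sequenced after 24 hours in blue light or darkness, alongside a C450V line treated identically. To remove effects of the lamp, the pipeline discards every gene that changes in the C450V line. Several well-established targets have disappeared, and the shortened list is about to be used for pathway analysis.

Hold the pathway analysis, because the filter may be deleting real targets. It assumes that C450V ignores light. After a day of exposure, however, this mutant can shift a sensitive reporter by roughly twentyfold when the parent shifts it by over a hundredfold. I532E/A536E can also stay responsive, so it is no substitute.

Rebuild the filter as follows.

1. Generate a Q513L line (full-length phototropin numbering). This change targets the relay from flavin to Jα helix and is the better starting choice for holding the dark state.
2. Run a target reporter with Q513L, C450V, the parent and the factor lacking AsLOV2, both lit and unlit, under the sequencing experiment's exact exposure.
3. Using plain cells as background, find (dark − background)/(light − background). Q513L should score near one and match the parent's dark output, which rules out a dead protein.
4. Sequence the validated line and filter against it. Reconsider discarded genes that respond with C450V but not with the insert-free factor.

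Do not skip the reporter check, as the evidence is narrow and laboratories disagree.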